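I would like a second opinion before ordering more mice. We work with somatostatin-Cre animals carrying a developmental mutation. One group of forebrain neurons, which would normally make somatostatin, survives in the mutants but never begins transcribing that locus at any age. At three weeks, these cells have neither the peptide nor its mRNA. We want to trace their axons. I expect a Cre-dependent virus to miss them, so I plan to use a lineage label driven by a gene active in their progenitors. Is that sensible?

Yes, go ahead with the progenitor lineage label. A Cre-dependent virus can sometimes reach marker-negative neurons when they expressed the driver until recently and still contain Cre protein. Your cells never transcribed the somatostatin locus, so they made no Cre to retain. Neither an earlier injection nor a faster vector would change that, and a reporter allele driven by somatostatin-Cre would miss them too. Cross the progenitor driver and a permanent reporter into the mutant background, confirm that the label covers your population, and compare its axons with those of control littermates.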